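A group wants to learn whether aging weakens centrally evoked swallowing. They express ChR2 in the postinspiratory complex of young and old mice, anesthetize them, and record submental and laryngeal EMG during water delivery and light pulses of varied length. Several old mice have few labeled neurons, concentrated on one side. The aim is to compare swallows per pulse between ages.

Let lag L be laryngeal minus submental peak time, and write burst duration as D = a + bP for pulse length P.

A fully triggered swallow generator sets its own timing. Hence L > 0, b ≈ 0, and activity outlasts brief pulses.

Sparse, unbalanced recruitment may instead drive both muscles only during illumination, giving b > 0. Limited evidence adds that L < 0, which should be checked against water swallows.

Therefore, counting double bursts sums two different events. Tally the reversed, pulse-bound kind separately, or expression differences will distort the age comparison.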